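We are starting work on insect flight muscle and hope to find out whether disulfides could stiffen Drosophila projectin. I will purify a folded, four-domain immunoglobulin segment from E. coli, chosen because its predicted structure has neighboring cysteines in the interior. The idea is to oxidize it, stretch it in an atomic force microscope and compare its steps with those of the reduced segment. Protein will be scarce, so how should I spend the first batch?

Spend it on three small overnight incubations at the same temperature: one with no additions, one with 0.3% hydrogen peroxide, and one with 0.3% hydrogen peroxide and 1 mM CuCl₂. Start at room temperature, and avoid EDTA and reducing agents.

Putting everything into peroxide could waste the batch. Interior cysteines in rabbit titin I65–I70 barely respond to three days of it, while a night at room temperature with copper included bonds most domains. That is good reason to test projectin, although the recipe is not established for it.

Give all three samples identical size-exclusion cleanup, and screen for aggregation and altered intact mass, as the copper mixture can cause damage. Next, score the percentage of unfolding steps that are shortened. Your pulls must be forceful and long enough to open reduced domains, and late rearrangement steps should not be scored.

Poor conversion throughout calls for a warmer incubation and milder TCEP treatment, if you use any for attachment. Adequate conversion without copper means you can drop it. If you need more bonds and copper supplies them, use it for the remaining protein.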